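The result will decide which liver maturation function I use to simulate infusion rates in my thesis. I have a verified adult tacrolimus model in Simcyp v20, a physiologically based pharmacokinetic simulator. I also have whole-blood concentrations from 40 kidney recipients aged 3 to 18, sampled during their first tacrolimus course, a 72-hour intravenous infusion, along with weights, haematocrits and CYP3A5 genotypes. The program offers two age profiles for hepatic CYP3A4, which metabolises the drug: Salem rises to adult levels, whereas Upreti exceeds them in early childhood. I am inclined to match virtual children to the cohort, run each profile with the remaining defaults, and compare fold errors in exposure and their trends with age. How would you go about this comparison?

Our measurements are whole-blood concentrations, which reflect the infusion rate, distribution and blood clearance. Tacrolimus has low hepatic extraction, so its blood clearance is roughly the unbound fraction in blood multiplied by the liver's intrinsic clearance. CYP3A4 maturation is only one part of that product, and we would be trusting the defaults to get the rest right.

Intravenous dosing largely removes absorption and gut metabolism from the question, and matching genotypes accounts for CYP3A5. Incomplete approach to steady state is also harmless if we simulate the actual infusions and sampling times. Poor graft function should matter little for direct elimination, since hardly any drug leaves unchanged in urine.

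Binding matters more. Most tacrolimus sits in red cells, so a haematocrit of 0.28 instead of 0.40 raises the unbound fraction in blood, and hence clearance, by roughly 40 percent. Entering the children's haematocrits corrects this only if the model recalculates its blood-to-plasma ratio from them. With a fixed ratio, anaemia could masquerade as extra enzyme and favour Upreti.

These are also patients fresh from surgery, in whom inflammation can suppress CYP3A and steroids can induce it. Adult verification does not guarantee the right baseline for them. If we overpredict clearance at every age, Salem could win on average fold error simply through cancelling errors. Fortunately, the profiles converge in adolescence, so the oldest patients reveal any shared offset, while the youngest provide the discrimination.

I would run the matched comparison with two precautions. First, we should confirm that changing haematocrit really changes the simulated blood-to-plasma ratio. Second, we should choose by the age trend in log predicted-to-observed exposure, allowing each profile a constant offset checked against the adolescents, instead of by overall fold error. I am fairly confident this gives a fair comparison, but less sure that forty patients include enough young children to settle it. If the intervals support both profiles, the thesis should report infusion rates under both.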